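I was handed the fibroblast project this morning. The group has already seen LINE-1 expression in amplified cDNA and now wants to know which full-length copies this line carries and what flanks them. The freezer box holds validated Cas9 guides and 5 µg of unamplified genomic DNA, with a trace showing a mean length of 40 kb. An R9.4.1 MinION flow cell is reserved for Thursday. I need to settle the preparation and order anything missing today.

My first question is whether phosphatase will suppress the background well enough. It falls short with amplified cDNA, where short molecules supply huge numbers of 3′ hydroxyls. Those seem to pick up adapters by one strand and fill the pores with adapter that yields no read. If I were sequencing the group's cDNA, I would cap it with terminal transferase and ddGTP beforehand.

But my tube contains 40 kb genomic DNA. Three times the micrograms over the length in kilobases gives 3 × 5 ÷ 40, or about 0.4 pmol of ends. The same mass at 1.5 kb would carry 10 pmol. The excess of ends simply isn't here, and capping would cost me over two hours plus a cleanup that could lose long molecules.

I'll follow the ordinary genomic protocol: dephosphorylate, heat-inactivate, cut with Cas9, dA-tail, ligate and clean up. I'll check that the guides have their PAM sides toward the flanks I want, since most reads go that way. There is nothing extra to order.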